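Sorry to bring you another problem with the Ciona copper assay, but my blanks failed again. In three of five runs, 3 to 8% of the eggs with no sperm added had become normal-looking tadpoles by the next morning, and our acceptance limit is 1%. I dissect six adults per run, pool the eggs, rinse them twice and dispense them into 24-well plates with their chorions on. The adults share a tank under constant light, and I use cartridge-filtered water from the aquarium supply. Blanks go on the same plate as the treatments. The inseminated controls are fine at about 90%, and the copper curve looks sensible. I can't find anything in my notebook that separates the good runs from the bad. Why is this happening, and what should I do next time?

My best bet is sperm picked up during dissection. The sperm duct runs alongside the oviduct, and a nick too small to notice would explain why your notebook shows nothing. Ciona is only partly self-sterile, and pooling gives stray sperm five other animals' eggs to fertilise before you rinse. Constant light also leaves the ducts very full.

Next time, rinse each adult, draw eggs from the oviduct before touching the sperm duct, and use a fresh pipette and dish for each animal. Dip instruments in fresh water and dry them between animals. Wash each batch four or five times on a mesh of about 100 µm, hold them separately for 90 minutes to two hours at 18 °C, and pool only those with no cleavage in a few hundred eggs. Dissect two spare adults so you can afford to discard batches.

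The second candidate is the aquarium water, since sperm from spawning adults can pass through ordinary cartridges. Use artificial or 0.22 µm filtered seawater throughout, including for copper dilutions. The third is splashing or pipette carryover, which you can prevent by filling and covering a separate blank plate before handling sperm.

To tell them apart in the same run, keep some eggs from each animal in clean water, and set up pooled blanks in clean water, in aquarium water and on the treatment plate. Cleavage in individual batches or all pooled blanks points to dissection, cleavage only in aquarium water implicates the supply, and cleavage only on the treatment plate means carryover. Count at least 300 eggs per condition, since one embryo in 100 already reaches your limit. If it persists, isolate the adults in clean water overnight before dissection.

The three runs still fail your criterion, so flag and repeat them. Their EC50s are probably close, but if you are measuring fertilisation, eggs fertilised before dosing could inflate success at the highest concentrations.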